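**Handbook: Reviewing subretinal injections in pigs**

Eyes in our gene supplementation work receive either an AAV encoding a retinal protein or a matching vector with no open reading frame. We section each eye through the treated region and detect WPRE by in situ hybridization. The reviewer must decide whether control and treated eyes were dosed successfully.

1. **Confirm doses by droplet digital PCR.** Titers from qPCR may differ about twofold.

2. **Expect faint dots in control eyes and filled cells in treated eyes.** Non-coding RNA is probably retained in nuclei or broken down faster, so ranking eyes by darkness can fail good controls. A larger null dose, or cell loss in treated eyes, need not erase the contrast.

3. **Examine pilot and uninjected retina with a nuclear counterstain.** Choose a threshold that keeps single dots, and verify the patterns, because the expectation rests on limited evidence from brain.

4. **Score the extent of labeling.** Across sections, divide the target area lying within the labeled-cell boundary by the whole target area. This reasoned safeguard depends less on cell filling than pixel counts do. Investigate missing or misplaced label.

5. **Assay vector DNA when equivalence needs a number.** Sample before any degeneration so that cell loss cannot distort it.

6. **Keep intensity comparisons within one vector.** Shared cutoffs and normalization bias the analysis, and raising the null dose to match signal may provoke gliosis.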